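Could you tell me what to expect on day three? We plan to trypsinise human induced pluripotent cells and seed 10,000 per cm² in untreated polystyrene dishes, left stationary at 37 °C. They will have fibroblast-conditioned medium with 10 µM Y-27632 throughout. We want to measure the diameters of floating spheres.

Death after dissociation is the usual fear, but your inhibitor should limit that. I am more interested in your leaving a survival additive present while the cells arrange themselves. A drug acts on everything its target controls, whatever your reason for adding it. This one blocks ROCK, which supports the myosin II activity that holds junctions together, so you may get few spheres and wrongly blame the line.

Human embryonic stem cells under your conditions attach to the bare plastic, by an unresolved mechanism, and self-renew mostly as separate cells. For induced cells that is only a suspicion, so run one dish first and focus on its floor on days two and three. Swirl gently to distinguish attached cells from settled ones. If they have stuck, try the embryonic cell recipe for aggregates: untreated dishes, unconditioned medium, no inhibitor and about ten million cells per 10 cm dish.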